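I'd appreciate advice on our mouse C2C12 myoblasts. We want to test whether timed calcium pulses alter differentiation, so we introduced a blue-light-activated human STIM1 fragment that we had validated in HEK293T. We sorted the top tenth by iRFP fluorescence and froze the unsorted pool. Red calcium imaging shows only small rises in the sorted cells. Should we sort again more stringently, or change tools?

Small signals after a bright sort can arise because the fragment has no pore and must work through the cell's Orai. Beyond some level, extra actuator can reduce the response, even when HEK293T cells respond almost uniformly. The evidence comes from a single β-cell line and the mechanism is unsettled, so check your myoblasts before sorting again.

1. Thaw the unsorted pool and image everything from barely positive to very bright, keeping nonresponders.
2. Measure F0 before stimulation and calculate (F − F0)/F0 roughly 100 seconds after light onset.
3. Graph that value against iRFP, examine the shape, and run a two-sided correlation test.
4. Graph resting signal against iRFP too, because dark activity could inflate F0.
5. If dim cells do better, sort for low expression or express human Orai1 and the actuator from one transcript. Confirm that the added channel rescues bright cells, leaving responses largely independent of brightness.

Before starting differentiation, fix some cells in darkness and check nuclear NFAT, since leak would undermine your timed pulses.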